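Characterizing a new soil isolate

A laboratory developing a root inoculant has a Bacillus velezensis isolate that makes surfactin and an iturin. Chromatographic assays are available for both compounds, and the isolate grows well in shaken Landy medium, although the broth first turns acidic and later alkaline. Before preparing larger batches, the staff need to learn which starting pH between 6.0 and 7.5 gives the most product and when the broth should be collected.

Matching buffers to pH by pKa would put MES in the acidic flasks and MOPS in the rest. However, buffers are not always biologically inert. In B. subtilis, 100 mM MES can cut mycosubtilin to roughly a sixth of its level in MOPS and also depress surfactin. Switching buffers may thus penalize low pH, while a blend exposes every culture.

Prepare all buffered media with 100 mM MOPS alone (20.9 g/L free acid), accepting slightly greater drift. Adjust pH at growth temperature, filter-sterilize, and include pH 6.5 and an unbuffered control. MOPS is weak at pH 6.0, so holding that value requires a controlled reactor.

Record pH, biomass and each product every 12 hours for at least 72 hours, and longer while titers rise. Surfactin can appear late, and mycosubtilin, itself an iturin, can decline after peaking. Choose pH and harvest time jointly, consulting the measured pH curves.

Evidence for the MES effect is narrow and may not extend to B. velezensis. Compare both buffers at one starting pH before admitting MES to the screen.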